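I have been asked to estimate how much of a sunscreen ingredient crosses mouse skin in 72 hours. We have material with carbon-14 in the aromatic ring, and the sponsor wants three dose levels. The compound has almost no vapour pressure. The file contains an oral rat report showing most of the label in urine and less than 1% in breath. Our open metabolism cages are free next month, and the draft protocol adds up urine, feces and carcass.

The only breath data come from rats dosed by mouth, and I am changing both species and route. Mice may metabolize even a nonvolatile, ring-labelled compound to CO₂. That carbon has crossed the skin, so open cages would make absorption look too low. At a low dermal dose I could miss roughly a quarter of the absorbed label, and a quick oral mouse check would not cap the loss. The evidence for that size is thin, so I need my own measurement.

I will book sealed, flow-through glass chambers, one mouse in each, with dose sites guarded against grooming. Outgoing air will pass through two isopropanol traps and then two of 1 N NaOH, all on ice. I will change them at 4, 8, 12, 24 and 48 hours, collect at 72, and count each separately.

My sum becomes urine, cage rinse, feces, gut contents, tissues, carcass, CO₂ and exhaled volatiles, with washed dose-site skin listed apart. The traps stay until a matching 72-hour pilot, including the lowest dose, shows negligible exhalation.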